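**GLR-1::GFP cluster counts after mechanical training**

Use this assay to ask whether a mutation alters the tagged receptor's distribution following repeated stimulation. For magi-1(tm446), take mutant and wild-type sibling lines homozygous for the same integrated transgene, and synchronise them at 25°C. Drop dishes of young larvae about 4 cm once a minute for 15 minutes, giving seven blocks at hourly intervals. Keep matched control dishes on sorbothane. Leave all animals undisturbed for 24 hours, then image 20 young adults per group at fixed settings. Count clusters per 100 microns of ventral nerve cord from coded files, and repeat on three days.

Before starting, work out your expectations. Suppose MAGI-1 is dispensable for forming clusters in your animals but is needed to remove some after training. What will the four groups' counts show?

Trained wild-type animals should have fewer clusters than their unstimulated controls, while mutants should show no such fall. Could excess receptor from the transgene distort this comparison? It would have to swamp removal altogether or differ between the lines for unrelated reasons. These siblings carry the same integrated array, and each is compared with its own control, so a raised baseline cannot mimic a training effect, and nothing here suggests that removal is saturated. The question also concerns the tagged receptor itself. The expectation therefore holds: control wild types, control mutants and trained mutants will have similar counts per 100 microns, and only trained wild types will have fewer.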